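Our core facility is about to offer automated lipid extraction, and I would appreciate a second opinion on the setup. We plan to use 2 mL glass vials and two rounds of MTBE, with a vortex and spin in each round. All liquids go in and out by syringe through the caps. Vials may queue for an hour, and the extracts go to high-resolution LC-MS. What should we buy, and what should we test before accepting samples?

Your most important purchase is the cap liner, and I recommend pure PTFE discs with nothing behind them. The familiar PTFE/silicone liner looks ideal for a volatile solvent, but your syringe will break up its protective film. Each subsequent vortex then rinses bare silicone with MTBE, producing strong polysiloxane signals that can suppress lipids and waste fragmentation scans. Going without the backing typically cuts them a hundredfold or better. Pre-slit liners are unlikely to help, since the slit exposes silicone already.

Buy a style 5 needle too, which has a conical tip and side opening. Blunt tips occasionally punch disc fragments into the syringe or sample.

The holes will stay open, so chill the queue to about 4°C, keep it moving, and spike in labeled standards beforehand. Weigh pierced vials before and after an hour to assess evaporation.

Experience with this is limited to one platform, so run complete process blanks with both liners and compare the ladder of peaks at 74.019 Da intervals. Inspect for leaks and debris, then validate recovery, linearity, precision, and carryover.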